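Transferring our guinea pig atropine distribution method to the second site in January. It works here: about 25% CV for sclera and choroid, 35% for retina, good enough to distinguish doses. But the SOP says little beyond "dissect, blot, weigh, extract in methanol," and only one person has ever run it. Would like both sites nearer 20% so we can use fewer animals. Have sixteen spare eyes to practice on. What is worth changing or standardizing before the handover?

Standardize the dissection first. Atropine binds melanin, so in pigmented animals a little RPE or choroid can distort retinal and scleral results. Film your operator and turn their habits into instructions covering time from death, fresh versus frozen handling, tissue boundaries, rinsing and tool cleaning, with photographs of acceptable samples.

Next, fix blotting and weighing, since a little water matters in a few milligrams of tissue. Specify the paper and contact time, and use capped, tared tubes on a 0.01 mg balance. Write down the current methanol ratio, homogenization settings and extraction time, and add deuterated atropine at the start. Change the solvent only if re-extracting dosed pellets shows poor recovery, in which case try acidified methanol.

I'd use four eyes to film and draft the SOP, four to train the new operator, and eight as four pairs split between operators. Compare tissue weights and pigment carryover. Undosed eyes can't establish your study CV, so also send both sites aliquots of pooled dosed homogenate to check analytical agreement.

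If pigment keeps clinging to the retina, consider 90 minutes in 10% formalin before dissection, which helps rat retina detach. It may not suit guinea pigs or topical dosing and could lower scleral readings, so you'd first need to compare atropine recovery in fixed and fresh dosed eyes.

Don't cut animal numbers yet. If you have data from animals dosed in both eyes, compare variation within and between animals. Close agreement between fellow eyes means better dissection won't gain much. Reaching 20% is plausible for sclera and choroid, but less likely for retina.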